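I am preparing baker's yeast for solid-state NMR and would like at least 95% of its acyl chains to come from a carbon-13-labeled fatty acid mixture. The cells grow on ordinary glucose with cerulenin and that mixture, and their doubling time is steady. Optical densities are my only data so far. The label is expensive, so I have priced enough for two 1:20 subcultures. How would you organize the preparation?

Measure the unlabeled chains by GC/MS at every subculture, and scale up only once they are below 5%. Convert a small pellet to fatty acid methyl esters, then divide the amount of chains with natural isotope abundance by the total. Yeast elongates and desaturates what it takes up, so assign origin by mass spectrum.

Your budget assumes that unlabeled chains are merely diluted, leaving 0.25% after two rounds. Any synthesis that escapes cerulenin would make more from glucose, and a steady doubling time would not reveal it. Bacillus subtilis can need five to eight rounds to adapt and lose its native chains. That is a tentative guide which may not carry over to yeast, so keep cultures small and reserve label for extra rounds.

Find a dose of your cerulenin lot that arrests unsupplemented cells while supplemented ones grow, and prepare it fresh. Repeat the unsupplemented control each round. Growth in that tube, or an unlabeled fraction that stops falling, calls for rechecking the drug. Measure the NMR batch as well, and report that composition.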